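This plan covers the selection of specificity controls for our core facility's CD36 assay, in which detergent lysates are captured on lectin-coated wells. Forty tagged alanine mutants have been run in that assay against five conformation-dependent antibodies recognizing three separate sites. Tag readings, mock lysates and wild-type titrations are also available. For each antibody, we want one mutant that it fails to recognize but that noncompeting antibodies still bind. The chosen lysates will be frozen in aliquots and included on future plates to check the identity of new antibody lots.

A hasty selection would take the darkest and palest wells at face value, and could deliver a negative control that merely contains very little CD36. Expression and the other antibodies must therefore be checked first. The existing ELISA is the right source for both checks.

Lysate results become risky when they are used to claim that a protein tolerates substitution in its membrane, since staining cells can reveal many defects that the plate misses. Our controls will only ever be used as lysates on lectin-coated wells. Binding under those conditions is exactly the property we need, so we will select them without a cell-staining round.

1. Confirm from the wild-type titrations that lysate and antibody concentrations lie in the linear range.
2. Convert every reading to a percentage using 100 × (mutant − mock)/(wild type − mock).
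3. Drop mutants whose tag signal is under about 40% of wild type.
4. Drop mutants for which all five conformational antibodies are under 50%. These may be globally misfolded and would not distinguish one antibody from another.
5. For each antibody, shortlist mutants that give under 25% with it and over 75% with its noncompeting partners.
6. Repeat the shortlisted lysates, and choose the one that meets both limits most consistently. Record whether competing antibodies lose binding to the same mutant, because that control could not tell them apart.
7. Consult the structure before describing any chosen residue as a likely contact. A residue that supports the site indirectly is still acceptable for a control.

Each aliquot's record will state which antibodies lost or retained binding after solubilization and lectin capture, together with the working dilution.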